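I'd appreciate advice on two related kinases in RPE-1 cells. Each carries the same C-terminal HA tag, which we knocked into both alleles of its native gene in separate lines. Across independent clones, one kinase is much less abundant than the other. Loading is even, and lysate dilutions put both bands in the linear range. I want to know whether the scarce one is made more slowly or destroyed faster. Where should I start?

Most people would begin with transcript levels and a cycloheximide chase, and that is the right start here. The reason to delay would be a comparison made from transfected plasmids, where a shared vector can restrict one coding sequence disproportionately. You would then first retest both in a backbone with another 5′ untranslated region. Your kinases are expressed from their own loci, so no expression vector is involved, and their promoters and untranslated regions are part of the biology you want to explain.

1. Measure both mRNAs by RT-qPCR with standard curves that allow comparison between targets. A similar gap in RNA points toward transcription or mRNA stability.
2. Add cycloheximide and collect a time course while the cells remain healthy. Normalize each HA band to loading and then to its own starting value.
3. If decay is roughly exponential, fit the rate constant k and calculate half-life = ln(2)/k. Faster loss of the scarce kinase supports a contribution from degradation.
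4. If neither RNA nor decay accounts for the difference, examine translation by polysome profiling.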